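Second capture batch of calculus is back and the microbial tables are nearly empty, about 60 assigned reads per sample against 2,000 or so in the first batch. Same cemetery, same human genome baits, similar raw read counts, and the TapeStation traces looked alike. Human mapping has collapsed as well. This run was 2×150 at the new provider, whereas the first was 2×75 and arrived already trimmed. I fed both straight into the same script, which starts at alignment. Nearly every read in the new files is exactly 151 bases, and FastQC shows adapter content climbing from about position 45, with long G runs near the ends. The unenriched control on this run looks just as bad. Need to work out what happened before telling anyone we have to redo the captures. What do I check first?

Check trimming first, because the new files almost certainly still contain adapters. Your short inserts read through into adapter and then poly-G, the no-signal call on two-colour instruments, which wrecks both human and microbial alignment. The unenriched control failing too points away from capture.

Test a million read pairs from one sample and the control:

- Run fastp with paired-end adapter detection, poly-G trimming, merging and a 30-base minimum length. AdapterRemoval with collapsing also works.
- Confirm that the adapter signal has gone and most pairs merge, probably at around 40 to 80 bases.
- Feed the merged reads into your script as single-end data, then compare human percentage and assigned reads per million with batch one.

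If those recover, process everything and add trimming to the script. Ask the first provider for raw files or their settings so that both batches get the same treatment.

If adapters persist, supply the sequences for your library preparation explicitly, especially for single-stranded libraries. If most reads are discarded as too short, look for adapter dimers, although adapter starting near base 45 suggests real inserts. If clean reads still won't map, BLAST a few dozen and check the sample sheet with the provider.

For now, I'd tell people that the batch needs reprocessing and that nothing yet suggests redoing the captures.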